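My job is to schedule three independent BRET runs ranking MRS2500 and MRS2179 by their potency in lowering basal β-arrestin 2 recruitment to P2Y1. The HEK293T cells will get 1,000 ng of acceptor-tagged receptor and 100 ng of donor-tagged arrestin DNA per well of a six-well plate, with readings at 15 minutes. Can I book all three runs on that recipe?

Everything rests on cells with a large surplus of one protein, which can inflate background and crowd out a response. Too much BjaR activator does that to bacterial sensors by turning on the reporter without inducer.

Abundant P2Y1 certainly recruits arrestin by itself. That does harm when the wanted signal is a further rise, so for agonist curves I'd have to dilute receptor DNA over orders of magnitude.

These curves, though, measure a fall. Basal recruitment is the thing my inverse agonists act on, and reducing receptor would shrink my window. High expression is the right choice. I'll book three separate transfections at 1,000 ng to 100 ng, test both compounds alongside vehicle each time, and fit the decrease in BRET. I expect MRS2500 near 50 nM, and MRS2179 roughly a hundredfold less potent.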